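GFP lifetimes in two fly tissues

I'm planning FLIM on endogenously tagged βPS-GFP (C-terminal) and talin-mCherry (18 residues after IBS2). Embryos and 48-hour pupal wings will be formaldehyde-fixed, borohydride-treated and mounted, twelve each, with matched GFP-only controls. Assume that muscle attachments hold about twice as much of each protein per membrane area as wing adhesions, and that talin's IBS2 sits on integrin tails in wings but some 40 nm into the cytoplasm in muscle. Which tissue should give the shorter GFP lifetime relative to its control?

The wing should give the shorter GFP lifetime relative to its control. Energy transfer falls with the sixth power of distance, and for GFP and mCherry it is half-maximal at roughly 5 nm and slight by 10 nm. With IBS2 on the integrin tails, some mCherry should come within that range, even allowing for the linker and the bulk of the fluorescent proteins. At 40 nm, the efficiency is only a few parts per million, so muscle should look like its GFP-only control.

Adhesions are crowded, though, and GFP can transfer energy to an mCherry that merely happens to be nearby. Could that upset the comparison? Chance transfer becomes appreciable at roughly a thousand or more acceptors per square micrometre, which an adhesion might reach, but those acceptors must also lie within about 10 nm of the donor layer. To reverse the ranking, crowding would have to favour muscle. Although muscle has twice as much protein, its mCherry sits far out in the cytoplasm, and doubling the number of acceptors at that distance still gives essentially nothing. In the wing, donors and acceptors share a layer, so any chance transfer would shorten the lifetime further, strengthening the predicted difference. It would also depend on the very thing that distinguishes the tissues, which is that IBS2 lies close to the integrin tails in wings. Separating chance neighbours from bound pairs would matter for proving direct binding, but your prediction needs only proximity.

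So expect a reduced lifetime at wing adhesions and little or no reduction at muscle attachments. Express each as a FRET efficiency, one minus the ratio of the two-colour lifetime to the matched GFP-only lifetime, and the wing should give the higher value.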